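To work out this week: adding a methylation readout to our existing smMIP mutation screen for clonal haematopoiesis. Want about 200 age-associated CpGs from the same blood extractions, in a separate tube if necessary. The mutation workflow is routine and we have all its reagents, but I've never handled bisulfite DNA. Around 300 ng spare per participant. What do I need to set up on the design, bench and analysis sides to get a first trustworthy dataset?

Use a separate tube with a new probe pool, because conversion changes the sequence and obscures C-to-T mutations. Most of your reagents carry over, but you'll need a conversion kit, methylation standards and uracil-tolerant polymerases for gap fill and, ideally, PCR. Many proofreading enzymes stall at uracil.

Design about two probes per CpG against the converted genome, keeping your backbone and UMIs. Use longer arms to offset the low GC content, avoid CpGs and common SNPs in them, and keep inserts around 100 bases because bisulfite fragments DNA. If you're reproducing a published clock, prioritise its heavily weighted sites, since only about half the panel may be usable before rebalancing.

Pilot on plentiful DNA first, with eight samples in duplicate, 0, 50 and 100% standards, and a blank. Convert 150 ng, leaving enough for one repeat, and try 250 ng if molecule counts are low. Elute in about 10 µl and capture overnight. With Stoffel fragment and Ampligase, start at 5 to 50 nM dNTPs and a 16-hour fill near 50 °C, because more dNTP can mean fewer inserts on converted DNA. This doesn't hold everywhere, so compare with your usual recipe by insert fraction and targets covered. Choose PCR cycles by qPCR, then rebalance the pool. Sequence with 10 to 20% PhiX or alongside your mutation libraries.

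Extract UMIs, align with Bismark or bwa-meth, deduplicate by UMI and mask the arms. Aim for over 99% conversion at non-CpG cytosines, at least 100 molecules per site and duplicates within about five points. Randomise ages and mutation status across plates, adjust for blood counts if available, and recalibrate any array-trained clock before reporting ages.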